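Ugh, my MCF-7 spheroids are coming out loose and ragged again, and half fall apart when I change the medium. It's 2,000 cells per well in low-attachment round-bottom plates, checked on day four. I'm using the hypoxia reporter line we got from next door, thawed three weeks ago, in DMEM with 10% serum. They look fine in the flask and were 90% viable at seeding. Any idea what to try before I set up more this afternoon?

My best bet is the line itself, since MCF-7 normally compacts well by day four under those conditions. Reporter lines are often clonal and can have weaker cell adhesion while looking fine in a flask. This afternoon, I'd add 2.5% Matrigel or a similar basement membrane extract, which often rescues loose aggregates. Mix it into ice-cold cell suspension with chilled tips, seed 2,000 cells in 100 µL, and spin the plate at about 300 g for five minutes, preferably cold.

The next suspect is harvesting, because long trypsinization strips E-cadherin without hurting viability. Use a flask at 70 to 80% confluence, detach with Accutase or the shortest trypsin treatment that works, and pipette gently. Mycoplasma is also worth excluding in a borrowed line, so save some spent medium for testing today, and replace the culture if it's positive.

The medium change is probably finishing off already weak spheroids. At this size they don't need feeding before day four, so leave them alone, then add 100 µL slowly down the wall. After that, exchange only half, keeping the tip well above the bottom. Fill the outer wells with PBS to limit evaporation.

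To separate the causes, seed six to eight wells each of reporter and parental MCF-7, if anyone has some growing, with and without matrix. Photograph them on days one and four before touching the medium. If only the parent compacts without matrix, it's the reporter line, and I'd ask for an earlier vial or another clone and confirm its identity. If both stay loose, try another serum or plate lot. Cells spreading on the plastic point to the plate coating.

If you have no thawed matrix, about 0.25% methylcellulose from an existing stock helps aggregation, and spinning alone is still worthwhile. Once something works, keep it constant and record diameters, because size and compaction both change the hypoxia signal.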